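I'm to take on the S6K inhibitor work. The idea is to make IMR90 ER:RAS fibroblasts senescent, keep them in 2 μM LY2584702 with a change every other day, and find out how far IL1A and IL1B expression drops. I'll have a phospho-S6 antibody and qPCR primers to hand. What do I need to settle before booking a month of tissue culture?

Mainly I need an honest effect size, and the antibody won't give me one. In this line, that regimen shuts down phospho-S6 but only trims the two cytokine messages. Silencing S6K1 or S6K2 alone does nearly the reverse, reducing cytokines with hardly any change in phospho-S6. Silencing both reduces them most. So a clean blot will tell me the compound is acting, and I shouldn't read more into it.

I'll start small, with five conditions on one calendar: vehicle, drug, scrambled siRNA, S6K1 plus S6K2 siRNA, and 25 nM Torin1. I'll collect protein and RNA on the same day. Torin1 acts on mTOR, so I can't credit its effect to S6K, but it and the double knockdown should show that I can detect a decrease.

If they don't, I'll repair those controls. If the drug leaves phospho-S6 standing, I'll sort out dosing. After that, I expect a shallow drug response. Since my job is to measure this compound's effect, I'll keep it and book enough replicates to resolve the drop my pilot suggests.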